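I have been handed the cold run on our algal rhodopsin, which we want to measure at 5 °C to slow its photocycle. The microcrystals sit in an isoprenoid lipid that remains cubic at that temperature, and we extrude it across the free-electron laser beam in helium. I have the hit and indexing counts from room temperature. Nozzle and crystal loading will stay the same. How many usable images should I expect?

I can't simply reuse the warm counts. Chilling can stiffen the cubic phase, so it emerges wider and gathers into lumps under the pulses instead of snapping off. The beam then crosses more crystals, and hits could roughly double through the same nozzle. More hits will contain several crystals, so a smaller share will index, but I should still gain indexed images overall. Evidence for this is thin, so I'll film the stream at both temperatures with the X-rays on and compare indexed frames per collected frame in a short pilot.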